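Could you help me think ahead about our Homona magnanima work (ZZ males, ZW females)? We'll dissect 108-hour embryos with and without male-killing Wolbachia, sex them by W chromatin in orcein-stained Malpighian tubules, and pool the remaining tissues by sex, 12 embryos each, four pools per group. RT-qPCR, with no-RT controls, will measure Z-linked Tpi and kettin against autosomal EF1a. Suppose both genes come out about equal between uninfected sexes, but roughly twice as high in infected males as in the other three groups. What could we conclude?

I'll start with the uninfected embryos. Males have two Z chromosomes and females one, so equal expression means these two genes are dosage compensated at 108 hours. In moths, that generally involves turning down Z expression in males, under the control of the masculinising pathway. Losing that repression should raise male expression about twofold and leave females alone, which matches your supposed result.

Could the sexing mislead me? Males are scored by the absence of W chromatin, so a poorly stained female could enter a male pool. But she would bring a single Z and ordinary expression, pulling the ratio towards one. Three such females among twelve would reduce a true doubling to roughly 1.75-fold, assuming similar RNA yields. Mistakes in the other direction would raise the infected female pools. Neither creates an excess confined to infected males, and W chromatin reports the chromosomes even if sexual development is disturbed.

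I also wonder about EF1a, since these males are destined to die. It would have to fall by half relative to both targets to explain the result. A general loss of RNA would largely cancel in the ratio, and a matching rise in a glycolytic gene and a muscle gene, at just the size Z copy number predicts, favours dosage. Checking EF1a Cq at equal RNA input, or adding another autosomal reference, would firm that up.

I would conclude that Tpi and kettin are normally compensated, and that Wolbachia infection is associated with their male-specific overexpression, most likely because dosage compensation fails. That supports failed compensation as a route to male killing, although it doesn't show that it causes death or identify what Wolbachia acts on. Extending the claim to the whole Z chromosome would take a broader comparison of Z-linked and autosomal genes, such as RNA-seq.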